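Dear student,

Read hastily, a fly that withstands a series of rising shocks looks naturally resistant to seizures. Yet the early, gentle shocks can apparently suppress seizures that a strong first shock would have caused. What looks like toughness can be a product of the exposure schedule.

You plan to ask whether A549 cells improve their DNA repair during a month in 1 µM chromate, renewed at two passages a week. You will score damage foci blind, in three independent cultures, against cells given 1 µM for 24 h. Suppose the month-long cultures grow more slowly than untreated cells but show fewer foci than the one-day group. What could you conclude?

You too are comparing subjects with and without a history, and an identical challenge may do less after earlier ones. Your month of dosing stands where the gentle shocks stood, though the mechanisms need not be related. You might credit better repair when the cells simply contain less chromium.

Under continuous exposure, their chromium can drop to around a third of its first-day level, even with growth reduced. Why is unresolved. Fewer foci alone would therefore leave your question open. Measure the chronic burden, run a 24 h series from 0.1 to 1 µM at the same harvest density, and compare foci at the dose that matches, probably near 0.35 µM.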